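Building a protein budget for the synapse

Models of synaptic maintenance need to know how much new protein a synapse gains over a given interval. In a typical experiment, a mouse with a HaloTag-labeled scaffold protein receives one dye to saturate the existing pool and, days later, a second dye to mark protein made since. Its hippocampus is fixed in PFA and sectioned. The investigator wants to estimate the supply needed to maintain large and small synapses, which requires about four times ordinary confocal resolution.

A budget depends on amounts, so any dye lost in preparation lowers the estimated supply. Twofold gel expansion with Airyscan imaging provides the resolution, but the customary protease or hot SDS treatment can detach the protein that holds each dye in place. How much escapes has not been established. At this modest expansion, the treatment can simply be left out.

Begin with an hour in 0.033 mg/ml acryloyl-X in PBS. Infiltrate the sections for 30 minutes, shaking on ice, with a PBS solution of 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. Polymerize in chambers for an hour at 37°C. Cut away spare gel and proceed immediately to three hour-long washes in pure water at room temperature. With this combination of anchoring, gel and intact tissue, swelling ends near twofold. Substituting PBS only reduces the separation between synapses.

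Not every laboratory finds that unsoftened brain tolerates water, particularly with other formulations. Test a single section for cracks, distortion and landmark expansion, and compare its background-subtracted regional fluorescence totals before and after. Heavier fixation or greater expansion may still demand softening.

Flatten each gel in a glass-bottom well under a coverslip held by four dabs of silicone grease. A coating of 0.2 mg/ml poly-L-lysine with 1:500 Photo-Flo controls drift. Acquire Airyscan images through a 40×/1.2 water objective at roughly 57 × 57 × 230 nm per voxel.

Align the channels, outline the synapses and remove local background. Calibrate both dyes against standards recorded with the same settings. The amount of each is its mean concentration multiplied by the synapse's expanded volume. Plot the second dye's amount against the sum of both to see how surviving new protein varies with total content, and use that relationship in the model.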